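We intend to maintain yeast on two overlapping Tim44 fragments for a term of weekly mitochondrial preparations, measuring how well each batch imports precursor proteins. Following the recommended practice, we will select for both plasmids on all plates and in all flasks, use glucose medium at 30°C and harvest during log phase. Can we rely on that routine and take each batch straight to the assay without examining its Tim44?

Keep the routine, but blot every batch. Those growth conditions give mitochondria with no detectable full-length Tim44, whereas intact protein can return after just one nonselective night. They do not certify a particular preparation. Selection shows that the markers are present, and viability shows that Tim44 function is present. A cell holding both markers and an intact gene would satisfy both tests.

The intact gene might come from recombination between the overlapping sequences, or from a few contaminating cells or leftover wild-type plasmid. An immunoblot detects its product in any of these cases.

Reserve an aliquot of each preparation and run it next to full-length control mitochondria. Probe with antibodies that recognise each fragment and the whole protein, and confirm that the control band is clear. Recheck the maintained strain after long passage too, since a clean result in the first week does not cover the whole term.

If you see both fragments and no full-length band, proceed to the import assay. If the band appears, discard the batch and restart from a verified colony under both selections.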